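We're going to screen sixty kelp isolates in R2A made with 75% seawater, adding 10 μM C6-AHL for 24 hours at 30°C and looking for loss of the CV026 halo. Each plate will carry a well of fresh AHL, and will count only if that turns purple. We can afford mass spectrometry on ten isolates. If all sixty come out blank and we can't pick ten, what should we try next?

Most people would suspect a dead reporter or a bad stock, but your fresh AHL well covers both. What it doesn't share with the samples is their day in the medium. In any test where the evidence is something going missing, the surroundings can supply that evidence on their own, and since all the samples have the same surroundings, they all look good.

Seawater R2A is known to be capable of this, as is seawater casamino acids medium. With no cells at all, either can leave 10 μM C6-AHL giving no halo. Sixty blanks therefore wouldn't mean sixty strong degraders that need a tougher challenge, and you could spend your whole budget on inactive strains. The reason hasn't been worked out, so simply buffering the R2A may not help.

I would separate growth from the assay, preferably from the outset. First make sure that AHL gives a strong halo after a day in sterile phosphate-buffered saline (PBS). Grow the isolates in R2A until turbid, pellet 0.5 mL, remove all the medium and wash once. Resuspend in 0.5 mL of PBS with 10 μM AHL, and shake at 30°C for up to 24 hours, alongside cell-free PBS with and without AHL. Choose your ten from samples that finish below pH 7.5 and lose their halo while the incubated AHL control stays purple.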